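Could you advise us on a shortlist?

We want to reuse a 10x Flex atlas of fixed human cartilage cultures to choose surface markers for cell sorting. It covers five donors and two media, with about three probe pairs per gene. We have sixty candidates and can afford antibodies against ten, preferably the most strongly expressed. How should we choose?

You'd be ranking different sequences by how much of each an assay retrieves. Retrieval can be consistently poor for particular sequences, however much data you collect. Bacterial assemblies from short unpaired reads, for instance, can lose many transfer RNA genes that the cells certainly contain, because repeated regions drop out at any depth.

Your losses would occur at the probes, probably during binding or ligation, although that's untested. A good candidate served by one working probe could miss the shortlist while a lesser one with three gets on.

Within a Flex gene, probe yields can span more than a hundredfold, with one providing almost the entire count. Get the raw probe matrix and average each probe over all real cells, pooling both media. Try removing those under 20% of their gene's best, then average the rest per cell and normalise. This is a heuristic, so rank by default sums too. Favour candidates high on both lists, and check that each one's strongest probe marks the expected cells before ordering.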